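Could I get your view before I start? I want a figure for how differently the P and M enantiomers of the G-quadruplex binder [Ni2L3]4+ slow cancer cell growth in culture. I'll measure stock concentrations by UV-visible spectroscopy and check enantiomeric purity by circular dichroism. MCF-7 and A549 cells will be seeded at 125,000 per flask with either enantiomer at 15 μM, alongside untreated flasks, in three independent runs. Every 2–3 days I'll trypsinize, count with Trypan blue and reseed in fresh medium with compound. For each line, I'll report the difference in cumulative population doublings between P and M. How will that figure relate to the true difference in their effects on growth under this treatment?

Your figure should be a fair estimate of the true difference, within run-to-run counting and plating error.

I do wonder whether P and M enter cells equally, since membranes and transporters are chiral and one enantiomer could reach a higher internal dose. But would that make your number wrong? You are asking how differently they slow growth when each is supplied at 15 μM, and uptake is part of that effect. It would only matter if you went on to attribute the gap to selective G-quadruplex binding, which is a separate claim.

As for the measurement, the enantiomers have the same extinction coefficient, so UV-visible readings match the doses, and circular dichroism checks their enantiomeric purity. Both arms share the same handling and compound renewal, while the untreated flasks show how much each slows growth.

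So go ahead. Sum log2(viable cells harvested/cells seeded) over the passages, take P minus M within each run, and report the mean and spread for each line at a stated day. A negative value means P inhibits more.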